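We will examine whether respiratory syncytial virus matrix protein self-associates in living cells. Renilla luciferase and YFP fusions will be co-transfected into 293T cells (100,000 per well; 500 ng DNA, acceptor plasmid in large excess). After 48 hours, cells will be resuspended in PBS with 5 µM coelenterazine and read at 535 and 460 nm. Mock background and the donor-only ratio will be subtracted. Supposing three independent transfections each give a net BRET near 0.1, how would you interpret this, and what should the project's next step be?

The main alternative to association is chance proximity, given your excess acceptor. Transfer is half efficient at roughly 5 nm, so freely diffusing acceptors must approach millimolar concentrations to give strong bystander BRET. A rough expression level of one to ten million copies in a 2 pL cell is only 1 to 10 µM, giving well under 1% transfer. Diffusion adds little during a nanosecond excited state. A net ratio of 0.1 is well beyond what I would expect from that, whereas a dimer holds its tags within several nanometres. Excess acceptor also helps by pairing most donors with a YFP partner.

Sticking between tags is unlikely to close the gap. YFP dimerizes weakly with itself, at roughly 100 µM, but that does not recruit Renilla luciferase.

Local crowding deserves more attention because M binds membranes. Roughly a thousand acceptors per square micrometre could give several percent transfer. However, that requires much of the protein to sit on membranes, and M expressed alone also occupies the cytoplasm and nucleus. Crowding could contribute, but it is a less likely explanation than association for a protein known to form dimers.

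I would read the result as good evidence that M self-associates in living cells, without assigning an affinity or oligomer size. Next, titrate acceptor at fixed donor, plotting BRET against measured YFP/luciferase and including free YFP at matched fluorescence. Expect a saturating curve for M and a low, roughly linear control. Then test dimer-interface mutants with comparable expression and localization, which will address crowding and begin mapping the interaction.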